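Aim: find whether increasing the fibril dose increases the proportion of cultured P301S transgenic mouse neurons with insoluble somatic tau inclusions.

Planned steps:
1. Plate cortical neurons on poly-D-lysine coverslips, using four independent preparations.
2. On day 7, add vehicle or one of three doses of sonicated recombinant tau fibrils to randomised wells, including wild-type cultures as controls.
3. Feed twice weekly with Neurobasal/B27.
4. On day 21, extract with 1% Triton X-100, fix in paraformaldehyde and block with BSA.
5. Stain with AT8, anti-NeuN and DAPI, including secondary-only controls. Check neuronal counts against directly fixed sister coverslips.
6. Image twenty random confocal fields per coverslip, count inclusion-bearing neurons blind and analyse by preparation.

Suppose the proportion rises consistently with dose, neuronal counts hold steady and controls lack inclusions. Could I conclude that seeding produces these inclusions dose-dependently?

What worries me first is that the material being added is itself insoluble tau. Fibrils stick to cells and poly-D-lysine, survive Triton and would accumulate with dose even if they seeded nothing. A total tau antibody could therefore produce the expected trend from the inoculum alone. AT8, however, requires phosphorylation around serine 202 and threonine 205, which ordinary bacterially expressed tau lacks. Internalised fibrils might acquire some phosphate, but that should also happen in the fibril-treated wild-type neurons, and those show no inclusions.

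Next I consider the neurons' own soluble tau, since young cultures overexpressing P301S tau can stain strongly with AT8 without any aggregation. Extracting with 1% Triton before fixation should remove most of that pool. Any residue resembling inclusions, or any spontaneous aggregation, would appear in the vehicle-treated transgenic cultures. Those are negative too, while the secondary-only controls address autofluorescence and nonspecific secondary binding.

The denominator could also mislead me. Extracting unfixed cells can detach neurons or wash out NeuN, and fibril toxicity could remove more cells at higher doses. Selective loss of inclusion-free neurons would then raise the proportion without creating any new inclusions. But counts hold steady across doses and are checked against directly fixed sister coverslips, so a loss large enough to explain the trend should be visible. Confocal sectioning with NeuN and DAPI also limits the chance of mistaking an overlying tau-filled neurite for a somatic inclusion.

If seeding were absent, I would therefore expect either no retained AT8 inclusions or similar staining in at least one control. The supposed result fits neither pattern, because the inclusions require both added fibrils and the transgenic tau available for recruitment.

I would go ahead as planned and conclude that fibril seeding dose-dependently increases the proportion of neurons with Triton-insoluble, AT8-positive somatic inclusions over the range tested. I am fairly confident that the remaining risk of an artefact from the inoculum, soluble tau or cell loss is small.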